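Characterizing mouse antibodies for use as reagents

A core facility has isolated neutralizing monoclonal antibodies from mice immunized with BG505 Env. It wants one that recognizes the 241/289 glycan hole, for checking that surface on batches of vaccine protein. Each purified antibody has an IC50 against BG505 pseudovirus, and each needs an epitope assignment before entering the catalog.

The customary screen selects antibodies that fail against the 289 glycan knock-in, P291S. Its weakness is that C3/V4 antibodies can fail too, through glycan obstruction or loss of the proline.

Instead, titrate each antibody against the parent, separate S241N, P291S and T465N knock-ins, individual deletions of glycans 339, 363 and 392, and substitutions at 357–360 and 396. Include reference hole antibodies and a broadly neutralizing control. Calculate 100 × parent IC50 / mutant IC50, and flag results below 50%.

A good hole candidate loses activity against S241N but tolerates most C3/V4 changes. Sensitivity at 357–360 or 396 indicates only the C3 region. Within that group, dependence on glycans 339/392 with S241N tolerated supports guinea pig-type C3/V4. T465N sensitivity with both hole knock-ins largely tolerated favors C3/465, although T465N has not been shown to separate these sites.

Finally, compare negative-stain Fab–trimer reconstructions with those of reference antibodies. This matters because S241N can block fusion-peptide antibodies, and some mouse antibodies spanning C3/V4/V5 depend little on glycans 339/392.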